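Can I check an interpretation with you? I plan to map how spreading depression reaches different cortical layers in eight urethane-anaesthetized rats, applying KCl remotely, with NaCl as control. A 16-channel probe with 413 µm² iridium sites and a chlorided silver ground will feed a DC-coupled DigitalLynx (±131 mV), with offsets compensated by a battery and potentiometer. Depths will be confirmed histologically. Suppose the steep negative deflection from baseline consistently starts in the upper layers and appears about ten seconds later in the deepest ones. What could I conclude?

Small iridium sites are polarizable, so they carry offsets and drift, and can distort the size and recovery of slow potentials. But your DC-coupled amplifier has ample range once offsets are compensated, and spreading depression drops the potential by roughly 10–20 mV within seconds. Drift wouldn't mimic that edge or delay it by ten seconds in depth order across rats.

So, with NaCl producing nothing, you could conclude that spreading depression reaches the upper layers first at your recording site and the deepest about ten seconds later. That describes arrival order, which could reflect either downward spread or a tilted wavefront travelling sideways with its superficial edge leading.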